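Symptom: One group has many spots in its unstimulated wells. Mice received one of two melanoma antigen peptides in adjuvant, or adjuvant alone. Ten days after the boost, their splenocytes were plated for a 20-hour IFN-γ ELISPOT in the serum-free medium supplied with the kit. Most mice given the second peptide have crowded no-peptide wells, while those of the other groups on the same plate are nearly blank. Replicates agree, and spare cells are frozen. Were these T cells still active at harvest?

Check the medium before drawing that conclusion. Serum-free media can contain albumin and other proteins, and one immunogen may prime cells that respond to an ingredient while another does not. The medium can therefore produce spots in a single group, or in only some of its mice. Neither blank neighboring wells nor a serum-free vaccine rules this out.

1. Prepare base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin. Add no serum, albumin or serum substitute. This supports splenocyte recall for up to 24 hours.
2. Thaw cells from every group and split each mouse's sample between RPMI and kit medium. Repeating the kit condition keeps freezing from explaining any difference.
3. Use the assigned medium to resuspend cells, dilute peptides and fill wells.
4. In both media, plate 400,000 cells per well with no peptide, irrelevant peptide or matching peptide, using peptides at 20 µg/mL.
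5. For each mouse and medium, record the background and calculate the specific response as matching-peptide spots minus no-peptide spots.

If background returns in kit medium but collapses in RPMI while the specific response survives, report it as medium-dependent and move all groups to RPMI. If both collapse, check viability and a positive control. If background stays high in both media, activation in vivo is more plausible, though still unproven.

Subtraction alone cannot be trusted to rescue the first plate, because it would also remove any cells that respond to both medium and peptide. No general correction factor exists. Until the comparison is done, report the counts without inferring the cells' state at harvest.

Evidence for this artifact is limited. Cross-reactivity is suspected, but no ingredient has been identified, so let your own paired wells decide.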